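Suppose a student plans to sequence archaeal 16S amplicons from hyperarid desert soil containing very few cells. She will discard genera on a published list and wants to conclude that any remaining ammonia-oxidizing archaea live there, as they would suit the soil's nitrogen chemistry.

Does passing the list establish residence?

No. Unlisted taxa pass regardless of origin. Archaea appear in subsurface extraction blanks, and if laboratory contamination is responsible, desert extracts could acquire them too.

What should she do?

She should sequence extraction, no-template and field blanks, visible product or not, with her soils' reagent lots and archaeal primers, then compare exact variants and counts before filtering.

What should she report?

Recurring variants absent from all controls are probable residents. For those comparably represented in blanks, or without suitable controls, she should leave origin unresolved despite the chemistry.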